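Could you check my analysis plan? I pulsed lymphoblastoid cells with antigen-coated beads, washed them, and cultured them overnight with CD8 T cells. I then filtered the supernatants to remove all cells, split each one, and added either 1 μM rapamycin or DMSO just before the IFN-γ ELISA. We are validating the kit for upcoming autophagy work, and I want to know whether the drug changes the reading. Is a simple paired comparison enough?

Yes, it is. Rapamycin complicates interpretation when it treats living presenting cells, because T-cell IFN-γ can then fall regardless of processing, and a matched peptide arm becomes necessary. You added it after filtration, when secretion was over and no cells remained to be suppressed. Any systematic difference therefore reflects interference with the measurement.

Divide each rapamycin reading by its DMSO partner, keeping both within the standard curve. Calculate the geometric mean ratio and its confidence interval, and accept the kit if that interval lies within your preset recovery limits.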